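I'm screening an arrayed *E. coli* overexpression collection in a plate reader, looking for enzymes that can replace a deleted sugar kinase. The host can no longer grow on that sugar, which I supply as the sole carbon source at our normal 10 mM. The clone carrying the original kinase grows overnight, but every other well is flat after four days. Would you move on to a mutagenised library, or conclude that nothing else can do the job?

Before doing either, rescreen with much more sugar. An enzyme that handles it as a side reaction may need many times the concentration that satisfies the original kinase, so your positive control cannot vouch for this medium. Test pooled clones at 10, 30, 100 and 200 mM, staying within what the wild type tolerates, with empty-vector controls at each level. Identify the clones that grow and retest them across the series. This range is a guess, and it cannot supply a missing activity, so report any failure together with the concentrations used.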